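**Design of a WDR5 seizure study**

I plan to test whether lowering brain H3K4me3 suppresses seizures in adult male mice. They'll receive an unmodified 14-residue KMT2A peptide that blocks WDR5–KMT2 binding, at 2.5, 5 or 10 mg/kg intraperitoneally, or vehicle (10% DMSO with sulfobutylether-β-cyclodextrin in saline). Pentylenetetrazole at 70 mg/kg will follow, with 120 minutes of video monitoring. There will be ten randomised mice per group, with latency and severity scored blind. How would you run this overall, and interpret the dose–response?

I would not run the study with this peptide given intraperitoneally, because it is very unlikely to reach WDR5 in the brain. The probable result is similar seizure latency and severity at all three doses, which would say nothing about whether lowering H3K4me3 suppresses seizures.

An unmodified 14-residue peptide weighs roughly 1.5 kDa, is polar, and will probably be lost to peptidases and the kidneys within minutes. It must then cross the blood–brain barrier and neuronal membranes to reach a nuclear target. DMSO and cyclodextrin help it dissolve but do not overcome those barriers, and a fourfold dose range will not make up the shortfall. Seizures can loosen the barrier, but that would come too late to affect their onset. Blocking WDR5 also only slows new methylation, so existing marks need time to turn over, probably hours to days.

I would first establish a treatment that lowers brain H3K4me3. One option is a cell-permeable WDR5 inhibitor infused intracerebroventricularly for several days. Another is a systemic small molecule, provided its measured unbound brain concentration is adequate. Infusing the present peptide into the brain would still leave its instability and poor cell entry unsolved. In a pilot without seizures, measure hippocampal and cortical H3K4me3 against total H3 and at WDR5-dependent promoters, and check for sedation or motor impairment.

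Then choose three tolerated doses giving graded reductions, and compare them with matched vehicle and, if available, an inactive analogue. Give pentylenetetrazole when the reduction is established, keeping your randomisation and blind scoring, with a positive control such as diazepam and humane endpoints.

Longer latency and lower severity that track the fall in H3K4me3 would support your hypothesis. Unchanged seizures despite a confirmed fall would count against it in this acute model. Any dose trend with the original peptide would more likely reflect a peripheral effect or chance.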